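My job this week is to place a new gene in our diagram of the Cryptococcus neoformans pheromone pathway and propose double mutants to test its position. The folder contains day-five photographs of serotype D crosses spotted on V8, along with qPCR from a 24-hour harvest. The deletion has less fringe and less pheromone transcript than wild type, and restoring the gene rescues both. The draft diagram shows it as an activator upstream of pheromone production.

The usual move is to read less fringe as less mating and draw an activating arrow, but losing a repressor can produce the same photograph. Such a mutant may filament by about 8 hours and look feeble at the edge days later. Its pheromone pulse can also rise and fade early, so my 24-hour qPCR is no independent reassurance. The rescue only shows that this gene is responsible. If the sign is wrong, so are my predictions for the double mutants.

Before drawing anything, I need to see which cross starts first and what happens away from the edge.

First, I will combine equal numbers of each partner, with the same totals for every genotype, and find a dilution that separates interior cells while still letting wild type filament. I will run each mixture down a tilted slide thinly coated with V8 agar. Unmixed parents get the same treatment, to reveal filamentation without a partner. Everything incubates at 26°C with identical lighting and no drying, along with conventional spots.

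Next comes the decisive observation at roughly 8–9 hours, timed so that wild type has barely begun, followed by others at 18 and 44 hours. My score will be filaments per cell or microcolony in comparably sparse interior fields, photographed at 100–200×. Edges go in another column, and basidium timing stays out of the decision.

If the deletion starts sooner and scores higher, I draw an inhibitory bar. If it starts later and scores lower, the arrow is supported. I will then look for the opposite phenotype on overexpression and repeat the qPCR at 0, 3, 6, 9, 12 and 24 hours.

This reversal is known mainly from images of one pleiotropic regulator, and experience elsewhere is mixed. My parallel spots and slides will show whether it applies here. The double mutants can wait for that.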